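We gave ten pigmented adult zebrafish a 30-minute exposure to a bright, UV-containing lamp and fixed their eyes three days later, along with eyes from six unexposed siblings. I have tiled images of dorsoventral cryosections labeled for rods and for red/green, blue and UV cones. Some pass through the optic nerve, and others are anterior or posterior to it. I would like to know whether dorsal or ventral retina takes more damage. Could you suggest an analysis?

Divide each section at the midpoint of its retinal arc, and measure how far each subtype's lesion extends on either side. The optic nerve head lies within the ventral half. Rods and red/green cones are damaged in a narrow band that can be dorsal to the nerve yet mostly ventral to the midpoint, so dividing at the nerve can reverse your rod result. Correcting for the unequal side lengths would leave that band wrongly assigned.

1. Draw a line following the retina from ventral margin to dorsal margin. Call its length L and set M = L/2. Note the nerve's position for reference.
2. For each subtype, record the ventral lesion border, a, and dorsal border, b, as distances along the line. UV cone borders are sharp. Rod loss is graded, so fix a threshold, such as at least 50% less rhodopsin signal than at matching positions in the siblings.
3. Compute ventral extent as max(0, min(b, M) − a) and dorsal extent as max(0, b − max(a, M)). Divide each by M and multiply by 100.
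4. Repeat at matched anterior, central and posterior levels, including sections without the nerve. Compare halves within each fish. Keep subtypes apart, because UV and blue cone lesions may lean dorsally while the others lean ventrally.
5. If you also want the fraction of cells lost, count cells at set distances from M.
6. Plot a, b, M and the nerve on one axis, and report damage between the nerve and M when comparing with nerve-based work. Move M both ways by your tracing error and recalculate, since a narrow band's ratio can change considerably.

Evidence for those directional patterns is limited to pigmented fish shortly after brief, intense exposure, so let your own maps establish what your lamp does. Lesion position alone will not show that either half is intrinsically more vulnerable.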